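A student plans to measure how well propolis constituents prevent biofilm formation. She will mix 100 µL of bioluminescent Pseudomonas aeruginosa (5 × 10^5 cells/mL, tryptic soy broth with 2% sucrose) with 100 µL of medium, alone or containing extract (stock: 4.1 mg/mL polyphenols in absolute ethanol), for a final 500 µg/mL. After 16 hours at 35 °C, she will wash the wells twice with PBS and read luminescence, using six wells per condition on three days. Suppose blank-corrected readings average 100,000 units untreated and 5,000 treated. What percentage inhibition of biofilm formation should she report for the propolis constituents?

The readings give a reduction of (1 − 5,000/100,000) × 100 = 95%, but the treated wells receive ethanol as well as propolis, and the untreated wells receive neither. Whether that matters depends on the amount.

Reaching 500 µg/mL in 200 µL requires 100 µg of polyphenols, or about 24 µL of stock. Each treated well therefore contains about 12% ethanol by volume. A few percent already slows P. aeruginosa, and 12% should largely or completely prevent growth. Ethanol alone could thus leave very few attached, luminous cells and account for the whole reduction. Repeating the experiment on three days only repeats that confounding.

She needs a much more concentrated stock, bringing ethanol to roughly 1% or less, and a control with the same ethanol concentration against which to calculate inhibition. Reading turbidity before washing would help separate reduced growth from reduced biofilm formation.

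She cannot report any percentage inhibition for the propolis constituents from these data. The 95% fall in luminescence belongs to the extract and 12% ethanol together.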